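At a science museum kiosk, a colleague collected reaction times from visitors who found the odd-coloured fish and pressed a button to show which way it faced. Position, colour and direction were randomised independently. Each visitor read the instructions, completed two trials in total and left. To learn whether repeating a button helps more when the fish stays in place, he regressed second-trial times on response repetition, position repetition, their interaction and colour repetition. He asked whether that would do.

With only two trials per visitor, each analysed response has exactly one predecessor. In long sequences, looking just one trial back can exaggerate position specificity, because responses from two or more trials earlier may help at other positions. These visitors have no such earlier responses, so there are no further lags to examine.

His regression is appropriate. He should report the switch-minus-repeat benefit for fish that stayed and fish that moved, with confidence intervals, and use the interaction to test the difference. That answers his question for these trial pairs.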